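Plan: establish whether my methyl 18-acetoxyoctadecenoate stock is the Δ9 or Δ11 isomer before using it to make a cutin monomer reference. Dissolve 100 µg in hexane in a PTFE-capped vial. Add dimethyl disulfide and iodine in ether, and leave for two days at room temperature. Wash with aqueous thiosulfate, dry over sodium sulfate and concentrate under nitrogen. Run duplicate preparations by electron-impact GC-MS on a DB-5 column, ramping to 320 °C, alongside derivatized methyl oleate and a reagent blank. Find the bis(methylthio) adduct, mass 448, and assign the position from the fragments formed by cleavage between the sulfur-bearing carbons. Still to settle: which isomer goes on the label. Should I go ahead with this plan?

The deciding question is whether the two isomers give different fragments, so we can work out the masses. The starting ester is C21H38O4, mass 354, and dimethyl disulfide adds 94 to give 448. Cleaving the Δ9 adduct between the sulfur-bearing carbons gives 217 from the methyl ester end and 231 from the acetoxy end. The Δ11 adduct gives 245 and 203, respectively.

Could secondary losses blur that difference? The ester fragments lose methanol and the acetoxy fragments lose acetic acid, giving 185 and 171 for Δ9, against 213 and 143 for Δ11. The sets stay distinct. Even if the molecular ion is weak, each primary pair sums to 448. Methyl oleate shares the 217 ion, but its adduct has mass 390, elutes earlier and gives 173 as its partner.

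Now we check amounts and timing. Our 100 µg is about 0.3 µmol, while even 50 µL of dimethyl disulfide is roughly 550 µmol, so reagent will not run out. Two days at room temperature should be adequate for one isolated double bond, and the oleate control would expose a failed reaction. Incomplete conversion would cost signal without changing the assignment. Iodine may scramble cis and trans geometry, but should not move the bond under these mild conditions. The acetate should also survive a brief thiosulfate wash.

For detection, even a tenth of the material in 100 µL would provide roughly 100 ng per microliter injected, ample for a full spectrum. The adduct is too heavy to lose under nitrogen, yet should elute from DB-5 by 320 °C, particularly with its hydroxyl already capped.

I am confident that none of these risks seriously threatens the assignment, so go ahead as planned. We label the stock Δ9 if the adduct gives 217 and 231, or Δ11 if it gives 245 and 203.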